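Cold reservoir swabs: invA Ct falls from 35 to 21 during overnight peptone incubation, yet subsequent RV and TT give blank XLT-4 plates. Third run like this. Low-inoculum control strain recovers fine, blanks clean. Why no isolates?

My best bet is that you have live Salmonella that your selective steps are suppressing. A 14-cycle drop is roughly a 10,000-fold increase, so dead-cell DNA cannot explain it. RV and TT can both miss Salmonella from surface water that grows in peptone, and a robust control won't reveal that. Stress from the water may be why, though that is uncertain, and some strains simply tolerate selective media or high temperatures poorly.

First, bypass the broths. On transfer day, streak the peptone directly onto XLT-4, and plate tenfold dilutions onto chromogenic agar and MacConkey in case competitors crowd it. Confirm suspect colonies by agglutination or PCR. Keep the broths running alongside, but don't score a swab negative on them alone, and treat your three runs as unresolved.

Check that the RV isn't running above 42 °C, transfer the usual 0.1 mL into 10 mL, and run TT and selenite cystine at 35 to 37 °C, each with 1 mL into 10 mL.

Next comes the XLT-4, because both broths end there. If "blank" means no black colonies, you may simply have an H2S-negative strain, so pick pink and yellow colonies too. If nothing grows, add XLD, a chromogenic agar and bismuth sulphite, and read at 24 and 48 hours.

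The third possibility is another organism cross-reacting in your assay, so test the Ct 21 extract for a second target such as ttr. Do that today, as it takes only hours, and sequence the invA product if it's negative.

To locate the loss, run qPCR on each selective broth immediately after inoculation and again after incubation, diluting extracts 1:10 to limit inhibition. A falling Ct with blank plates implicates the agar, while a flat Ct implicates the broth.

If you still have no isolates, try immunomagnetic separation, or test colony sweeps from nonselective plates by PCR and work down from positive pools to single colonies. Freeze some positive peptone in 15 to 20% glycerol at −80 °C so you can try again without resampling.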